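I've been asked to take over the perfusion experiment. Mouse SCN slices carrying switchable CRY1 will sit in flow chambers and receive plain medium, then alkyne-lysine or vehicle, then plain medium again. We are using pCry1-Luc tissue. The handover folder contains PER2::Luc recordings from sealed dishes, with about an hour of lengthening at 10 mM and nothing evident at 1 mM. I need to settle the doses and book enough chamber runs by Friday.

My first question is whether the folder describes the same clock. CRY1 binds PER2, and in those dishes PER2 had luciferase attached. My slices have ordinary PER2 and should respond more strongly. Similar resting periods wouldn't tell me otherwise. If I merely put wider error bars around the old values, I would still be centred too low.

I'll move each estimate up by 0.7–1 h. That puts 10 mM near two hours, about double, and 1 mM a little under one hour. The second prediction matters most, because doubling the old zero would have talked me out of a dose that probably works.

So 1 mM stays, and it sets the booking. I'll discount its effect to 0.6 h and guess an SD of 0.7 h for the change from baseline. With two primary comparisons against vehicle, at 1 and 10 mM, 80% power takes 19 × (0.7/0.6)² + 1 slices, or 27 per group. An SD of 0.5 h would need only 15. That difference justifies a pilot with both lines under flow, all transduced from one virus batch.

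I also expect the rhythm to flatten more at 10 mM, possibly because CRY1 represses the reporter directly. Some traces won't yield a period. I'll allow a quarter more there, making 34, add a descriptive 5 mM group, and list exclusions by dose.

Perfusion makes reversal easy to check. I want lengthening sustained over several cycles, recovery after washout, and agreement with calcium in the same slices. A constant lag in light production could move the peaks but couldn't keep stretching their spacing.

I'll mark the booking as provisional. Support for the adjustment is slim, blaming the fusion is still a hypothesis, and I wouldn't reuse these figures beyond CRY1 in SCN.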